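Comparing the two faces of a mouse ear is meant to measure how much pigment ultraviolet light adds to the exposed one. However, the shaded face loses deep pigment, for reasons still unknown, so the comparison makes the gain look too large.

Dividing a displayed protein fragment by its cell-surface carrier is meant to measure increased display. But degrading an abundant protein can raise the carrier's total too, probably by supplying scarce fragments, so the gain looks too small. In each case, the treatment moves the benchmark.

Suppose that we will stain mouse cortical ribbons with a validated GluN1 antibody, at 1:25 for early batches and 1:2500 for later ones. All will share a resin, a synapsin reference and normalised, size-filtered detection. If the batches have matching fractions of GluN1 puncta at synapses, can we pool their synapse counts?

This test of equivalence also uses a movable benchmark.

| Case | Signal | Benchmark | Effect on ratio |
|---|---|---|---|
| Ear | Exposed face rises | Shaded face falls | Exaggerated change |
| Display | Fragment rises | Carrier rises | Muted change |
| Sections | Detected synapses fall | All puncta fall | Hidden change |

Pooling would make the later animals seem to have fewer synapses.

Matching fractions don't justify it. Although the evidence is slim, a hundredfold dilution leaves the fraction about level while cutting detected density two- to eightfold. Titrate first on neighbouring ribbons from one block, holding the cutoff constant. Select a dilution that preserves synapses per volume, probably 1:25 to 1:125, and use it for every batch. Rely on the fraction mainly when deciding between GluN1 antibodies.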